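Read quickly about the thioester joining ubiquitin to cysteine, and you'll decide that it cannot survive preparation for mass spectrometry. Yet with plenty of conjugate and no reducing agent, the site can be identified after boiling, electrophoresis and digestion. An instrument needs only enough left to recognise, so fragile doesn't mean undetectable.

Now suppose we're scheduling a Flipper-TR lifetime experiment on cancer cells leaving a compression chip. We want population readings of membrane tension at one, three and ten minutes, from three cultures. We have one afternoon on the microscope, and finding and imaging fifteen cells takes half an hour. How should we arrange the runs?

Before you book a separate run for every cell, notice that the timetable depends on what you believe the signal can tolerate. Fixation is our boiling step, and the lifetime shift our supposedly perishable bond. Exclude fixation, and you either exhaust the afternoon or smear each time point over half an hour, diluting the peak with recovered cells.

In cells stained alive, that shift can survive paraformaldehyde, though we don't know what fraction remains. So let fixation set the clock. Stain at 1 µM for 40 minutes at 37 °C. From each culture, fix an untreated aliquot and one at each time, in 4% for 15 minutes. Stagger the runs to keep the wait before imaging consistent, and image about eight cells per aliquot so that the session, controls included, takes roughly four hours. Begin the session with an identically fixed pair from full- and half-strength PBS, and proceed if the swollen cells read higher.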